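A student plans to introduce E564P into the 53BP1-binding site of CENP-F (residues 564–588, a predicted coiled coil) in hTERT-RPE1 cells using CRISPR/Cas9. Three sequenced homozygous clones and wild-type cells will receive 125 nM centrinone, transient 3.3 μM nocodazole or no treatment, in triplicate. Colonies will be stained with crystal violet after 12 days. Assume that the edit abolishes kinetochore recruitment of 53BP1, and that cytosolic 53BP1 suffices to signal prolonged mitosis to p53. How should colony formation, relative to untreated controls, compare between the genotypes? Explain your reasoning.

Colony formation here depends on whether a prolonged mitosis is reported to p53. Centrinone inhibits PLK4, progressively depleting centrosomes and slowing spindle assembly, while transient nocodazole delays mitosis directly. A sufficient delay engages 53BP1 and USP28, stabilising p53 and arresting daughter cells through p21. Under the stated assumptions, the edit removes only a location that 53BP1 does not need for this signal.

The main risk is that proline, a helix breaker, damages CENP-F beyond the binding site. Impaired kinetochore localisation or chromosome alignment could then lengthen mitosis and reduce colony formation independently. However, residue 564 lies at the edge of the specified segment in a protein of over 3,000 residues, far from the C-terminal kinetochore-targeting region and outside the terminal microtubule-binding regions. The disruption is therefore likely to be local. Cultured human cells also tolerate substantial loss of CENP-F function, and normalising each clone to its untreated control removes baseline growth differences. To alter the comparison, the substitution would have to cause a sizeable, treatment-specific defect, which is unlikely.

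Relative colony formation should therefore be similar in wild-type cells and all three E564P clones. Centrinone should strongly suppress colonies in both genotypes, and nocodazole should reduce them comparably in both, to an extent set by how many cells are held beyond the mitotic duration threshold. The mutants should show none of the rescue expected from losing 53BP1, USP28 or p53, because their cytosolic 53BP1 still transmits the signal.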